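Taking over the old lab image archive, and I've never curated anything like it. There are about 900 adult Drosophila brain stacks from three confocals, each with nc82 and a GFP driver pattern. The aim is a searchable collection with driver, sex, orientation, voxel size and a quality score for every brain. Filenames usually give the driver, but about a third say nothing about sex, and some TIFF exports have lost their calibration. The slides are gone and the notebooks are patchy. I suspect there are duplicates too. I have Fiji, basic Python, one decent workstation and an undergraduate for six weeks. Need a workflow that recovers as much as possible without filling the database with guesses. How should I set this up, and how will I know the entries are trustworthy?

Keep the originals read-only and build one table, tagging every value as recorded, inferred or unknown, with its source. Pilot on 50 stacks in week one.

Extract metadata with Bio-Formats. Find exact duplicates by hashing pixel data, and re-exports by correlating nc82 projections. Recover calibration from originals or same-session files with matching settings. Estimates from brain size stay flagged and out of volume analyses.

Infer missing sex from raw nc82 slices: males have a larger neuropil ring around the mushroom body peduncle, arch above the central complex, and junction between them. Learn these on labelled brains, then test blind on others, aiming for nearly 100%. Leave poor stains, dorsal damage and sex-determination mutants unknown.

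Spend weeks two to five having the student record orientation and sex, and score staining, damage and completeness from 1 to 5 against example images.

In week six, independently recheck 100 random entries. Zero errors implies a rate below about 3%. Also hide known values to test each inference method, and drop any that fail.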